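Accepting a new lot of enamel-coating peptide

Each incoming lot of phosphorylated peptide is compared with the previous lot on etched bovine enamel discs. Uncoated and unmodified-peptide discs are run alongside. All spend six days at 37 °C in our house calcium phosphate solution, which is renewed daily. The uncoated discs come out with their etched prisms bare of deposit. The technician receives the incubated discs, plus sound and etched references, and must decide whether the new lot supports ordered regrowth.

Evaluate the lot directly from these discs. A calcium phosphate bath can hide a good coating when it is supersaturated enough to cover every specimen in disordered mineral, probably by precipitating on its own. That situation calls for a retest in something slower, such as artificial saliva. Here the uncoated prisms remain bare, so the house solution is not depositing indiscriminately, and the routine comparison stands.

1. Rinse and prepare all discs identically. Dried salts can resemble new mineral, and differences in hydration can shift hardness.

2. Code the discs and write down the acceptable difference between lots before measuring. This keeps expectations from influencing the decision.

3. Examine several cross-sections per group by electron microscopy. Score whether the new crystals are aligned and continuous with the enamel, because a surface view or an apatite diffraction pattern cannot establish that connection.

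4. Nanoindent several sites on each disc, including the references, using fixed settings. Take one mean per disc, since neighboring indents are not independent specimens.

5. Express each mean as (treated − etched)/(sound − etched). This gives the fraction of lost hardness regained and puts both lots on one scale.

6. Verify that the previous lot produced ordered growth and clearly outperformed both controls. This shows that the run was capable of detecting an active peptide.

7. Accept the new lot if it produces ordered growth and its recovery falls within the agreed margin, allowing for scatter between discs. Reject it if it falls clearly short while the previous lot works, since both experienced the same conditions. Measure more discs if the result is borderline.

8. File the images and calculations with the solution's recipe and the incubation dates, so that the next lot can be judged under matching conditions.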